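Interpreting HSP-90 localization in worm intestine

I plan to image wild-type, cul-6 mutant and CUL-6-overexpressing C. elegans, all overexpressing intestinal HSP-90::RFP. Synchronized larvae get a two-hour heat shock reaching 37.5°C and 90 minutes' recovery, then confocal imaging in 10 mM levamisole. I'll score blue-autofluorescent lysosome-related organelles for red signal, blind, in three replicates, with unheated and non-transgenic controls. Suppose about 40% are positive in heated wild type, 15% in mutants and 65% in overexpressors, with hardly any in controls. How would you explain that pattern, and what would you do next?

The first thing I'd consider is whether the red signal really comes from your fusion. Gut granules autofluoresce broadly, and stress can change their appearance. However, that background would have to make a large share of granules look positive, and your non-transgenic worms, heated and imaged alongside the others, show hardly any. The unheated controls also argue against levamisole, mounting or constitutive reporter turnover as the cause.

The second issue is what the fluorescence represents. RFP tolerates acid and proteases well, so it can remain visible after the attached HSP-90 has been digested. That makes it a useful record of delivery, although it cannot tell you whether intact HSP-90 is present. More signal could in principle mean slower clearance, but with a durable tag and only a few hours for accumulation, differences in delivery are more likely. Uptake driven by the tag alone is possible, though the opposite effects of losing and adding CUL-6 fit more naturally with selective handling of the chaperone.

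I would read the pattern as heat shock sending HSP-90::RFP to lysosome-related organelles, with CUL-6 promoting that traffic and being limiting in wild type. The remaining 15% suggests a CUL-6-independent route, assuming your allele is null. Since CUL-6 is a cullin, the natural model is that its ligase ubiquitinates HSP-90 or an associated protein, marking it for lysosomal degradation, although the images alone establish neither ubiquitination nor degradation.

Next, I'd blot all three genotypes for full-length fusion and free RFP before and after heat shock, with and without lysosomal inhibition by bafilomycin. That also checks that starting reporter levels match. I'd image intestinal RFP alone to confirm cargo specificity, test HSP-90 ubiquitination by denaturing pull-down, and compare rescue by wild-type and neddylation-defective CUL-6. Your model predicts CUL-6-dependent cleavage of the fusion that lysosomal inhibition reduces.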